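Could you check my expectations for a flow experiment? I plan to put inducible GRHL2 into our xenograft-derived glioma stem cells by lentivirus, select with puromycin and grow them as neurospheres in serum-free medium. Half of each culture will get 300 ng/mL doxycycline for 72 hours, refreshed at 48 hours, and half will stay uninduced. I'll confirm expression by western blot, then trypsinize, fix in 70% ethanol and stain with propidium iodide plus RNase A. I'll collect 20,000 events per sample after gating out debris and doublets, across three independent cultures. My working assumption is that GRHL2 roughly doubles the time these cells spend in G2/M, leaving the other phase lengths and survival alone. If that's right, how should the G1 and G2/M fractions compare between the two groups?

I'm first asking what separates the two halves besides GRHL2. Transduction and selection are shared, but doxycycline isn't, so its effects wouldn't cancel. It can impair mitochondrial translation and slow growth, though mostly at microgram-per-millilitre concentrations. At 300 ng/mL, I doubt it could mimic or erase a shift of around ten percentage points in G2/M. Empty-vector cells with and without doxycycline would confirm that.

I also wonder about sphere dissociation, since two stuck G1 cells carry the same DNA as one G2 cell, and GRHL2 could increase adhesion. That error might be unequal between groups, but trypsinization and pulse-shape gating should leave too few doublets to rival the expected change.

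For the size of that change, I'll take an illustrative 40-hour cycle with 24 hours in G1, 10 in S and 6 in G2/M. Treating fractions as roughly proportional to duration gives 60%, 25% and 15%. Doubling G2/M makes the cycle 46 hours, giving about 52%, 22% and 26%. Growing cultures contain extra young cells, which lowers both G2/M figures somewhat without changing the pattern. Seventy-two hours should be enough for most of this shift to develop.

So I expect a clearly higher G2/M fraction with induction, roughly 1.7 to 1.9 times the control, and a modestly lower G1 fraction, with S slightly lower too. G1 falls despite its unchanged duration because it occupies less of a longer cycle. A large quiescent population would shrink the percentage-point changes, but the direction would hold.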